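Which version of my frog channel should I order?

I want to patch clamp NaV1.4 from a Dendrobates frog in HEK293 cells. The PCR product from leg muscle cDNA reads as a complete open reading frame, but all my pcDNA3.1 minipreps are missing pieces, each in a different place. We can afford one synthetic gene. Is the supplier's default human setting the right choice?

Best answer: I would not spend your only order on that. Standard codon optimization aims at expression, and a channel that rearranges in E. coli can stay unstable afterward. Instead, encode the same protein with DNA as different from the original as possible. At each position, choose the synonymous codon least like the native one. Then remove new repeats, promoter-like motifs, GC extremes and runs of rare codons, check the translation, and order with automatic optimization off. The evidence is limited to poison frog NaV1.4, so regrow your clone and sequence it fully.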